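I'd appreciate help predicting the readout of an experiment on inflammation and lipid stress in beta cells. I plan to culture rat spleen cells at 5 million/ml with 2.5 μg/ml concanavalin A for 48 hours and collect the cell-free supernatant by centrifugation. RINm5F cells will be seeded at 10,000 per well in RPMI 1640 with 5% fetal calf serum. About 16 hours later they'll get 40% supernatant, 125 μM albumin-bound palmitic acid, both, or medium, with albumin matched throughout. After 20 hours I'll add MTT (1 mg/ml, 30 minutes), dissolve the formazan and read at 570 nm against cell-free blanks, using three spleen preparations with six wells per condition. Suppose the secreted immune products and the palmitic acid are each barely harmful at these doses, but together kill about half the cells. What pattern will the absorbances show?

MTT absorbance reflects the number of living cells multiplied by their reducing activity. If the plate gave a misleading answer despite normal blanks and medium controls, the cause would most likely be something carried in with the supernatant, or a change in formazan production per cell.

The first candidate is concanavalin A, which centrifugation does not remove and the medium control lacks. It can bind beta cells directly, but 40% supernatant delivers at most 1 μg/ml, and less after binding to spleen cells and serum glycoproteins. Direct toxicity generally requires roughly ten times that or more, so carryover is unlikely to depress the signal appreciably. Adding methyl α-D-mannoside to the collected supernatant would test any contribution to the interaction.

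The second is spent medium, since a dense spleen culture consumes nutrients and releases lactate. However, 60% of the final medium is fresh, and 10,000 cells need little over 20 hours. Starvation sufficient to distort the pattern is improbable.

The third is metabolic suppression without death. Cytokines can induce nitric oxide in RINm5F cells and impair their metabolism, and a 30-minute MTT incubation is sensitive to reduction rate. This could lower the supernatant-only reading somewhat and make the combination look worse than its true death toll. To erase the pattern, though, a barely harmful dose would have to nearly halve activity per cell. A modest dip is more likely.

After blank subtraction, medium wells should therefore read highest, with supernatant alone and palmitic acid alone close behind, at roughly 85–100% of control. The combination should fall to about 50%, possibly a little lower. That is well below the product of the single treatments, which would be 81% if each left 90%, so the plate should show a synergistic drop, with its depth varying somewhat among spleen preparations.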